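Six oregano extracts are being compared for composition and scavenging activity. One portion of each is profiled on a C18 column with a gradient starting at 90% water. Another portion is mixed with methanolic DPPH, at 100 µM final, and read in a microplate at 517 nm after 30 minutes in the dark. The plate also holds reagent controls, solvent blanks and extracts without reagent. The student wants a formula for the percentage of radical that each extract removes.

The usual approach takes the fractional drop in signal as the fraction scavenged, and it is flawed when the measurement itself consumes radical. Following the signal back to its source shows whether that happens here.

Let C be the DPPH concentration in the control, and let x be the concentration removed by an extract. Suppose that measuring destroys a further fixed amount L, and that the signal is k times whatever survives. The control gives k(C − L), while the sample gives k(C − x − L), provided some radical remains. Their difference divided by the control signal is x/(C − L). The true fraction is x/C, so the result is too large by a factor of C/(C − L).

That factor matters when a DPPH mixture travels through a reversed-phase column in a water-rich gradient. The separation can then consume more radical than a plate assay contains, and millimolar concentrations become necessary.

Here the column receives only oregano extract. The DPPH stays in the wells and is read where it reacted, so there is no separation loss. With L equal to zero, the fractional drop is x/C. The usual formula is right, and 100 µM is suitable.

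The calculation therefore goes as follows.

1. Subtract the solvent blank from the reagent control to obtain A₀, which equals kC.
2. Subtract each extract's reagent-free reading from its reaction reading to obtain A, which equals k(C − x). This removes the extract's own colour.
3. Calculate percent inhibition as 100 × (A₀ − A)/A₀, which simplifies to 100x/C.
4. Average any replicate wells, and compare extracts at equal doses and the same 30-minute time point.
5. If an extract bleaches the reagent almost completely, dilute it and repeat, because x cannot exceed C.

The chromatograms can then be used as planned to describe each extract's composition.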